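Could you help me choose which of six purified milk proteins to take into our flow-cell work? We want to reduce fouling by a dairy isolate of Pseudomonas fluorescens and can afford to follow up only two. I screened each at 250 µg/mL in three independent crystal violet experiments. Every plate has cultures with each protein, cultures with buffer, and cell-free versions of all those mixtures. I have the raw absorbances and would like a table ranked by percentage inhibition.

Your shortlist depends on how you blank the plates. If you subtract each protein's own cell-free reading, you may end up selecting the proteins that stain plastic best. Protein can retain more dye in sterile wells than it does among bacteria, so an inactive candidate can appear strongly inhibitory. Build the table this way.

1. Average the replicate wells on each plate to get culture with protein (Cp), culture with buffer (Cb), sterile protein (Sp) and sterile buffer (Sb). Plot these uncorrected for every candidate.

2. Confirm that Cb stands clearly above Sb. Otherwise there is too little biofilm to detect inhibition, and percentages will be unstable.

3. Blank all cultures against Sb. Calculate D = Cp − Cb and percentage reduction in staining = −100 × D/(Cb − Sb). Base tests and confidence intervals on the three independent experiments.

4. Give each protein a separate interference column, I = Sp − Sb. Flag cases where Sp clearly exceeds Cp, since a background cannot be larger than the total that contains it. Do not subtract it and round the negatives up to zero, which would award that protein complete inhibition. An unflagged protein may still have a different background in culture.

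5. List the range D − I to D. Apart from sampling error, it contains the true effect, provided that between none and all of the interference persists in culture. Where I is negligible, the blank hardly matters.

6. Rank the candidates with clearly negative D first, because extra dye retention cannot explain a decrease. Label those near zero as showing no detectable change in staining. A positive D smaller than I may be an artefact.

7. If overlapping ranges leave the top two uncertain, compare the contenders by microscopy or viable counts of attached cells before booking the flow cells.

How often proteins behave this way is unknown, so inspect all six individually.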